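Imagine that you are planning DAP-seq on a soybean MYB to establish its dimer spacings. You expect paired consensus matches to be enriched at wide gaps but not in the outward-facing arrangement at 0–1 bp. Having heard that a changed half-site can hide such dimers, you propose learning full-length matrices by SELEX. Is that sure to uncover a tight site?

**1. Why would the empty count leave the matter open?**

Counting requires both halves to look like the monomer. In a tight everted pair, one can prefer entirely different bases, so even the most frequent dimer site can go uncounted. The counts remain useful at wide gaps where both halves keep the usual preference.

**2. Are learned matrices certain to reveal one here?**

No. They recover the site for Arabidopsis AtMYB2 in vitro, and some related MYBs also have altered halves, but most lack these particular sites. SELEX is still the right way to look. Use full-length protein and 101-bp random inserts, and build matrices from enriched seeds and their single-mismatch neighbors without imposing the monomer on either half.

**3. What would justify reporting a tight dimer?**

Look for more hits in real than in shuffled peaks at p = 0.00001, followed by a severalfold fall when you change the altered half's informative bases. Without that fall, the normal half may account for the signal. Confirm by gel shift at several protein concentrations, using intact, mutated-half and single-site probes. Go ahead with SELEX, and describe the tight spacing as unresolved in the meantime.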